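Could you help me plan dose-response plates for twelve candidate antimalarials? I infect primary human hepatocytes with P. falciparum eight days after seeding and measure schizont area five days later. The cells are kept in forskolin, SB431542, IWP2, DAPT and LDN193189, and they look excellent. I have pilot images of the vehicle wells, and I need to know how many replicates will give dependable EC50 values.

Settle the medium before calculating replicates, because sparse, small control schizonts leave little inhibition to measure. Your cocktail preserves hepatocyte differentiation but supports parasites poorly, although three of its components help separately. Since you read area, try serum-free Williams' E plus B27 with only 0.5 µM IWP2, refreshed daily before and after infection. The cocktail's penalty is not well established, so run it alongside, with base-only wells, matching donor and sporozoite batch. Retain a mixture only if it beats the base and its best single component. Then estimate replication from the winning medium.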